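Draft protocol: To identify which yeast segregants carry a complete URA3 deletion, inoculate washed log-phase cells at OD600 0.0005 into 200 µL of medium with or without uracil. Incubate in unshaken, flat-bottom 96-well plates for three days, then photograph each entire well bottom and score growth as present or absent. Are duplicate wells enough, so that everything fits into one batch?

Comments: A thin, stationary inoculum grows in scattered spots, and any reading taken through a small window then varies with their placement. This is why yeast at this density give inconsistent plate-reader curves, for which duplicates would be poor evidence.

Microcolonies may well form here too. However, they mislead only when their arrangement affects the score, and you are examining the whole floor for any growth at all. Dots and lawns both count as positive, while a deletion strain makes neither without uracil. Duplicates are reasonable, so proceed:

1. Set up one batch at the planned density, with two wells per medium.
2. Photograph on day three.
3. Assign the deletion to segregants that grow only with uracil.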